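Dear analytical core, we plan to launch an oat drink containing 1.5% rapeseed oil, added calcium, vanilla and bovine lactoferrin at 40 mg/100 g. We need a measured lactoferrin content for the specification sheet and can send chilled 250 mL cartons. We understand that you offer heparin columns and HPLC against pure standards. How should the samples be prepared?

Dear colleagues, your figure will depend on getting a minor ingredient out of a complicated food and onto a binding surface. The rest of the food can interfere twice, first by retaining the ingredient and then by following it into the extract and obstructing capture. Pure standards encounter neither obstacle.

In your drink, lactoferrin may associate with oat solids or oil droplets, and calcium is known to inhibit its binding to heparin. We therefore suspect a low reading, which could lead you to add more of a costly protein than you need. Even among dairy labs results are mixed, notably for partially hydrolysed formula, and the cause is untested. Oats will need their own validation.

Please send enough for unspiked portions and spikes of 25, 50 and 100 mg/100 g. We will begin with two extractions in warm 0.2 M phosphate at pH 8, a buffer that often serves well for dairy foods.

Should less than 90% of the spike return, we will try fresh pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. One lab's dairy work indicates that heparin tolerates this urea, that the additives do best in combination, and that raising the pH costs recovery. At your low content we would pool two or three extractions, and confirm recovery again before issuing a figure.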